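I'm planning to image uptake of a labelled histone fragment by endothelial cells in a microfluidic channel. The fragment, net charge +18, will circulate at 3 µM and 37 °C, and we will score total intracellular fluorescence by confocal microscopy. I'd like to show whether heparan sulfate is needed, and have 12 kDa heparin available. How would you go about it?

You would be intercepting a protein with a strand that has room for several copies. If there are too few strands, interception can turn into packaging, producing bulky complexes that cells readily internalise.

Judging by charge, one heparin chain should take about three of your fragments, leaving protein in surplus below roughly 12 µg/mL. Endosomes full of complexes would count towards your score, so an intended block might brighten the cells and appear to rule out heparan sulfate.

This needs checking for your fragment under flow. Long heparin can lift homeodomain uptake severalfold, probably by that route, but small doses suppress another cationic peptide. The ratio therefore tells you only where to sample.

Give separate channels 0, 1, 4, 12, 40 and 100 µg/mL, treating 40 and above as the competition controls. Leave out any inline filter, and compare protein alone with the 4 and 100 mixtures by dynamic light scattering. Should a dose brighten the cells, try a 20-residue heparin instead, and also run the long heparin against protein alone at 4 °C. Particles, no boost with short chains and inhibition in the cold would together point to aggregate endocytosis.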